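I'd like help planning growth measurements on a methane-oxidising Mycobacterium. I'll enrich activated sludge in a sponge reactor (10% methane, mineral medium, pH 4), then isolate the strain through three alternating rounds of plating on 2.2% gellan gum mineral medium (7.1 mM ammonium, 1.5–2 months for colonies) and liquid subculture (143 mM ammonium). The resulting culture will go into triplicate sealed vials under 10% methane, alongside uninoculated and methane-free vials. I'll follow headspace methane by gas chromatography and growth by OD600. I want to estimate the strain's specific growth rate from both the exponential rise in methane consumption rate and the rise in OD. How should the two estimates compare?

In balanced growth, methane consumption rate and OD600 are both proportional to biomass, so their logarithms rise with the same slope.

Could a sludge heterotroph survive isolation by feeding on the strain's by-products and distort the OD? Three rounds of colony picking make that unlikely, although they don't prove purity. To separate the slopes, it would also have to form a substantial and changing share of the biomass. With methane as the only supplied carbon and energy source, a scavenger would be limited by what the methanotroph releases, so it should stay a minor fraction and increase in step. That would shift the intercept of log OD while barely affecting its slope.

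Correct methane losses using the uninoculated vials, and use the methane-free vials to confirm that growth needs methane. Fit each replicate over the same interval, before methane or oxygen becomes limiting. Consumption rates will probably be noisier because they come from differences between readings.

The two estimates of specific growth rate should agree within experimental error.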